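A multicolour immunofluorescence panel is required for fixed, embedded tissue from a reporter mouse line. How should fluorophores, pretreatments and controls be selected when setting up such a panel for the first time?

Build the panel around the weakest or most fixation-sensitive target, and validate each antibody alone before combining them. First establish whether the reporter still fluoresces. It usually does in lightly fixed cryosections, and strongly expressed TagGFP2 or mScarlet can stay visible even in paraffin. Survival varies with reporter, tissue and lab, so dewax, rehydrate and mount a known positive section with DAPI, skipping retrieval, and compare it with an immunostained neighbour and reporter-negative tissue. Plan to detect the reporter with an antibody if the signal is weak or absent, dim cells must be counted, or the panel needs heat retrieval. Match that antibody to the protein, since anti-GFP recognises EGFP and YFP but not tdTomato.

For fluorophores, check the microscope's filters and examine an unstained section in every channel.

- DAPI with Alexa Fluor 488, 555 or 568, and 647 is a dependable starting set.
- Put the weakest target in far red, where autofluorescence is low, and an abundant one in green.
- Detect the reporter in its own colour so residual fluorescence cannot contaminate another channel.
- Use primaries from different species and highly cross-adsorbed secondaries, typically at 1:500. Mouse primaries need mouse-on-mouse blocking or direct conjugation.

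For pretreatment, find one condition that all the antibodies tolerate.

- On paraffin sections, compare citrate at pH 6 with Tris-EDTA at pH 9, for about 20 minutes at 95 °C. Cryosections often need no retrieval. In either case, heat retrieval can destroy native reporter fluorescence.
- Block for an hour in 5% serum from the secondary host, with 0.1 to 0.3% Triton X-100. Try three dilutions of each primary overnight at 4 °C.
- If lipofuscin is troublesome, test TrueBlack or Sudan Black B, remembering that the latter adds red and far-red background.

Each control should answer a separate question.

- Reporter-negative tissue, processed identically, tests the specificity of reporter staining. For Cre lines, include Cre-negative reporter carriers to reveal leakiness.
- Known positive tissue shows that each stain works.
- Omitting primaries reveals secondary binding.
- Single stains imaged in every channel reveal bleed-through, and each primary with all the secondaries reveals cross-reactivity.

Finally, compare the full panel with the single stains, acquiring channels sequentially and avoiding saturation. If host species or retrieval requirements clash, use sequential tyramide staining or split the panel across adjacent sections.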